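A geneticist might reasonably suppose that equally long chromosome-end fragments carry equally long telomeres. But mouse fragments include much more adjoining DNA than human ones, so a short mouse telomere can tie with a longer human one on a gel.

Or take sports drinks. Score rehydration as intake minus urine, and water lost in stool counts as kept. A poorly absorbed drink can win without hydrating anyone better. In both cases, something uninvited pads the figure and obscures the real comparison. Now try a problem from cell culture.

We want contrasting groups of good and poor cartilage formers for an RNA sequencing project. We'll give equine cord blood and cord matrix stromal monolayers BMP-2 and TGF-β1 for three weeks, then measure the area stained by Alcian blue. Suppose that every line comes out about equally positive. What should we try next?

Ask what went into that area, because equal sums can hide unequal parts. Matrix is our telomere, our retained water. The padding is blue inside cells, which can bring a poor cartilage former level with a good one. We might declare them all competent and abandon the very contrast we wanted.

So go back to the intact wells, and ask where before asking how much. Code them, and view each field in brightfield and phase contrast. Does the colour stop at cell outlines, or spread beyond them? Only the second is matrix. Group the lines provisionally by whether extracellular stain reproducibly exceeds uninduced controls, and test both groups for 28 days in 3D before paying for sequencing.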